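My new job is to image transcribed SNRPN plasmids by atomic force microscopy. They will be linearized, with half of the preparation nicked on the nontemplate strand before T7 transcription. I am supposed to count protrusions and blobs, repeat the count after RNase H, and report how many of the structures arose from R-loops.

Subtracting the survivors would mislead me. Forks and blobs outlast RNase H on nicked DNA only, most likely because the displaced strand pairs with itself. I will check hybrid removal by S9.6 supershift and digest both substrates with RNase H, S1, neither and both. Together, the enzymes uncover and cut the nicked DNA's template, giving a fragment ending at the nick plus a smear. A persisting supershift would change my mind in favour of incomplete digestion. Otherwise, I will score survivors as hybrid-free structures that have not returned to duplex.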